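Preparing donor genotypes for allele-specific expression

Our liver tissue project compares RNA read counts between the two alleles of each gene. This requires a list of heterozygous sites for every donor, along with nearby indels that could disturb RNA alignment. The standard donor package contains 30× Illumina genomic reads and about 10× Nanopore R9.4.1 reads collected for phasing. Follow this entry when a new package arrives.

Most people first try calling both read sets together, but here that can triple genotyping errors, whatever depths the model learned from.

1. Measure coverage, because shallow Nanopore helps mainly below about 15× Illumina.
2. Above that, genotype from Illumina alone and phase afterwards. Noisy reads especially confuse indels, and false heterozygotes mimic allelic imbalance.
3. Compare both approaches on a held-out truth sample at matching coverage, because other groups report varying results. Switch only if combining lowers 1 − F1 for the variant types you use.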